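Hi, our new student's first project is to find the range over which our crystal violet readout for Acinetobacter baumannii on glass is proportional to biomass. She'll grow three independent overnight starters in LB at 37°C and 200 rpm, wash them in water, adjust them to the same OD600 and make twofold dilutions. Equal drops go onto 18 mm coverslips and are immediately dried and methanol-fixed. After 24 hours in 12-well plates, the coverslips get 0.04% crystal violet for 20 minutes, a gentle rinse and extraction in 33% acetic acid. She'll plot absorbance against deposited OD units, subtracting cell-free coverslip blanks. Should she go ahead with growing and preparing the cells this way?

The calibration works if OD600 measures the material deposited, that material stays on the glass, and its staining does not change between preparation and reading.

The first concern is washing in water, which could lyse cells or strip surface material. Stationary-phase Acinetobacter has a robust envelope and generally tolerates a brief water wash, and the OD is adjusted afterwards, so cells lost in washing are not counted. Water also avoids the salt and medium residues that would otherwise dry onto the glass. Since each series comes from one suspension, differences between starters should mainly change the slope, which the three replicates will reveal.

The strongest case against the plan involves the 24-hour wait. A. baumannii survives drying unusually well, and survivors given moisture and nutrients could multiply or make matrix. If sparse deposits gained proportionally more than dense ones, the curve would flatten and be mistaken for stain saturation. Here, however, the cells are washed free of medium, dried immediately and fixed in methanol. Tolerance of desiccation does not protect against that fixation, so the deposited biomass cannot appreciably increase.

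Physical effects remain. Thick deposits or dried rims may stain incompletely or shed cells, and dilute crystal violet may become limiting at high loads. Fixation and gentle rinsing limit shedding, while extraction integrates the dye over the whole coverslip, however unevenly it is spread. Any remaining plateau is the practical limit that the dilution series is meant to find, and the cell-free blanks account for dye bound to glass. The resulting range will describe fixed cell biomass, since a matrix-rich biofilm may bind a different amount of dye per cell, but that is an appropriate first calibration.

There is little risk that this preparation will distort the result, and she should go ahead with growing and preparing the cells as described.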